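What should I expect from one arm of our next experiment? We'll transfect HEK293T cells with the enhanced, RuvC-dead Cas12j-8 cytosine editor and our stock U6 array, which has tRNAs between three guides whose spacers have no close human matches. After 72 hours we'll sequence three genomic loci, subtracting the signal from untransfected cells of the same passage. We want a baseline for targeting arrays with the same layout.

Existing variants in HEK293T could resemble edits, but your matched untransfected cells account for those.

The tRNAs raise a different question, since they compensate for a defect seen in vitro, and such defects don't always limit performance in cells. Although purified Cas12j needs RuvC to process arrays, this dead editor can use plain three-spacer arrays in HEK293T cells by an unknown route. That matters if you are minimising an insert, crediting tRNAs for editing or trusting an array to stay inactive because it lacks them.

Your baseline rests instead on spacers that have no genomic target. Whether those guides become functional through the tRNAs or independently of them, they cannot direct the editor to your loci.

Expect editing at or near background, with any small excess reflecting guide-independent deamination. Use the stock plasmid as planned, at the same DNA amounts as the targeting arrays, and score the same bases.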